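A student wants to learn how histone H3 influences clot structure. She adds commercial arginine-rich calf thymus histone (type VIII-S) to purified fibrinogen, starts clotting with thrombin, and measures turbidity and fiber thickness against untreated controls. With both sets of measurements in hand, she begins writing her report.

Question 1: Can she attribute any changes to H3?

She cannot. The powder is probably mostly H4 and H2 variants, with H3 a minor constituent. Her question requires recombinant or individually purified H3.

Question 2: How should she describe the treatment?

She should call it mixed core histones, giving the mass concentration and lot.

Question 3: How can she establish its contents?

Published composition data are sparse, so she should analyze her lot by tryptic LC-MS/MS and cross-check by gel or immunoblot against purified standards. Turbidity and thickness effects are too variable to reveal identity.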